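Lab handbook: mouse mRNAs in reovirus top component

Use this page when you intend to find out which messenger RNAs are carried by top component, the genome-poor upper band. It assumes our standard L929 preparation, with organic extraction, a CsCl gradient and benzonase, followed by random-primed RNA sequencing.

1. **Always purify uninfected cells in parallel.** Treat 2 × 10^8 cells per condition identically, in replicate, and pull 250 µL from the uninfected tube at top-component height. This shell-free fraction yields host reads too, so resistance to benzonase cannot identify cargo.

2. **Score genes against that fraction.** Abundance alone may reflect background. In edgeR, drop genes unless two or more samples exceed 1 count per million (CPM). Require a minimum eightfold enrichment, adjusted p < 0.01 and mean top-component log2 CPM above 0.5.

3. **Recheck hits by RT-qPCR on equal volumes of both fractions.** This compares amounts, whereas libraries give only shares.

4. **Sequence total RNA from both cultures at harvest.** An mRNA that rises during infection can look enriched without entering a shell.

5. **Leave unenriched RNAs unassigned, however abundant.** The screen can overlook packaging that has no preference, and a large 18S count proves nothing about ribosomes being inside.

6. **Enter the confirmed mRNAs in the project record as candidates.** Mark any that are induced, and begin follow-up with the others.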